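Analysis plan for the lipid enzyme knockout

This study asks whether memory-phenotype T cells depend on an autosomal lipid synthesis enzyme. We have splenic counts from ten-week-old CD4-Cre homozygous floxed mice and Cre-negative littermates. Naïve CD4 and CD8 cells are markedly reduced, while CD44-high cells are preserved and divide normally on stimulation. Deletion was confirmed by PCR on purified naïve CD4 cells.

Deletion was confirmed only in naïve CD4 cells, whereas the question concerns CD44-high cells. These may descend from rare cells that escaped Cre and expanded under lymphopenia, which can happen by ten weeks. Their normal division could simply be wild-type behavior.

The primary analysis will therefore be genomic PCR for floxed and deleted alleles in six sorted populations: naïve, CD62L−CD44+ and CD62L+CD44+ cells of each lineage. Older mice will be tested separately as they become available.

Samples giving both products will undergo qPCR of the floxed exon, normalized to an unaffected locus and Cre-negative floxed cells. With r = 2^(−ΔΔCt), a subset of N cells contains between N × (1 − min(2r, 1)) and N × (1 − r) mutants.

If the CD44-high cells retain the gene, we will conclude that undeleted cells replaced mutants that persisted or competed poorly. We will then draw no inference about mutant memory from either the counts or the stimulation assay. Normal division will be attributed to enzyme-deficient cells only in subsets with confirmed deletion.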